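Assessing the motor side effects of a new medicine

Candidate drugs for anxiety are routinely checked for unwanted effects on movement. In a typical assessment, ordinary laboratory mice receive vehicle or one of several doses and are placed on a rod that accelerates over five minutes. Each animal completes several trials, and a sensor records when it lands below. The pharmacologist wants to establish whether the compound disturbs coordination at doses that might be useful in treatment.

A mouse that can no longer keep pace may grip the rod and revolve with it. A drug that lowers muscle tone or motivation can shorten this phase while sparing walking. Fall latency alone then invites a mistaken finding of incoordination, whereas ending trials at the first revolution can make the drug appear free of motor effects.

Both events should therefore be timed in one trial. Note the first complete passive revolution, count every revolution, and continue until a fall or 300 seconds. Walking time runs to the first revolution, or to the end when there is none. Remaining time equals total time minus walking time. Compare these times and the counts across doses, including sex and treating trials as repeated measures.

The mean differences in the two phases sum to the total drug effect and so locate it. Lost walking time is consistent with incoordination. Lost remaining time with fewer revolutions points toward holding on, although a claim of weakness requires a grip test. Walking can be called spared only when its confidence interval excludes a meaningful loss.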